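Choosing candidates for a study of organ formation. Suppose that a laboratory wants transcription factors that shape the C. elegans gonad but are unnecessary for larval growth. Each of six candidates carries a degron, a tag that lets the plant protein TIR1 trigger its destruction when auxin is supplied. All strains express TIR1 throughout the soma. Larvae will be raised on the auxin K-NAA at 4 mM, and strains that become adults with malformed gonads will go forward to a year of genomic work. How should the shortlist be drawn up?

Raise each strain on a second auxin, IAA, before classifying it. In larvae with TIR1 throughout the soma, depleting the nuclear receptor NHR-25 on 4 mM K-NAA gives abnormal adult gonads and no arrest, yet 4 mM IAA arrests most of the animals. The proposed rule would wrongly admit this protein, along with any candidate that behaves like it. Simply changing to IAA is insufficient, because neither compound is consistently the more severe.

Divide synchronized first-stage larvae among 4 mM IAA, a matching amount of its solvent ethanol, 4 mM K-NAA and plain medium. Put the parent strain, which has TIR1 but no tag, on all four to reveal toxicity. Observe at least 100 animals per condition for four days, recording arrest, stage and adult gonad form. Repeat disagreements on fresh plates and report them by auxin.

Two auxins are not proven to expose every requirement, so confirm depletion at that dose in the growing larvae, and examine a null allele before declaring a factor unnecessary for growth. Remove from the shortlist any candidate that reproducibly arrests on either auxin while its controls stay healthy.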